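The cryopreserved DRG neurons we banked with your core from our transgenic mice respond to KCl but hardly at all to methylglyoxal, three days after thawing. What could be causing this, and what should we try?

My best bet is reduced TRPA1 function after thawing and culture. Methylglyoxal acts largely through TRPA1, whereas KCl only shows that neurons can depolarise and admit calcium.

Test 50 to 100 µM AITC on a sister coverslip, followed by capsaicin and KCl. If AITC also fails, thaw another vial and compare days one, three and five, with and without 50 to 100 ng/mL NGF. Poor capsaicin responses too would suggest selective loss of nociceptors.

If AITC works, suspect the methylglyoxal, which polymerises in storage and binds serum proteins. Try a fresh bottle at 0.3, 1 and 3 mM in protein-free buffer, checking the pH.

Include wildtype cells, since the transgene could reduce sensitivity. If only freshly dissociated neurons from your line respond, use those, and send us the vial details so we can review the freeze.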